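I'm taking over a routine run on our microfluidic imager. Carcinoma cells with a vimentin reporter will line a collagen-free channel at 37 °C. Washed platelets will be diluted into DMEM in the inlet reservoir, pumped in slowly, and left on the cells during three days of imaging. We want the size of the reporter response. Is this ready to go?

I notice a wait between mixing and arrival. Something primed to react can use itself up during such a wait if its carrier permits, and the detector then reports too little.

My platelets would sit in 1.8 mM calcium. In plates, that can blunt EMT induction, probably through premature activation. I suspect that a reservoir gives more opportunity, so a dim reporter could mislead me.

It isn't ready. I'll keep the platelets in citrated buffer until loading, and add EGTA to the DMEM just before them, testing 0, 1, 1.5, 2, 2.5 and 3.5 mM. In plates, 2 mM can improve vimentin induction and anything over 3 mM can nearly extinguish it, but the chip needs its own curve. With buffer and TGF-β channels alongside, I'll look for a stronger platelet signal with unchanged controls and cells still attached under flow.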